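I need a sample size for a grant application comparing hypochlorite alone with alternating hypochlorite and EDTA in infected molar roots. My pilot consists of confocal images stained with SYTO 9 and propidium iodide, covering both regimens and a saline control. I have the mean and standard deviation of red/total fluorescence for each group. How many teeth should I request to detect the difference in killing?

Normally you would enter the pilot difference into a power calculation, but yours may partly measure dentin damage. Hypochlorite can turn sterile dentin red with these stains, more so with EDTA, producing a fading gradient that resembles killing. An inflated difference would leave you underpowered.

First prepare uninfected roots without hypochlorite, apply each regimen, and image them exactly as before. Develop scoring rules that exclude matrix staining and find virtually no dead bacteria there. Rescore the pilot, then calculate your sample size. If no rules work, power the project on pilot culture counts.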